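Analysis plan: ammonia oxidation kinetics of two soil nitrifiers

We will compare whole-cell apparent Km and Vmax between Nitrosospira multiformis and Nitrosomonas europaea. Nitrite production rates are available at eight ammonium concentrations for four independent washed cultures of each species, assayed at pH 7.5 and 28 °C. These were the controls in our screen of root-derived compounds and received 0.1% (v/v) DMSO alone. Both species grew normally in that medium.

Reference values will come from new solvent-free curves. DMSO at 0.1% can lower both parameters by roughly 10% to a third while sparing growth. Because N. multiformis appears more sensitive, the existing controls could also distort the species comparison. Findings vary between laboratories, so we will measure the effect locally and apply no fixed correction.

Four fresh, independent washed cultures per species will each be split between plain medium and 0.1% DMSO. Both portions will run side by side to substrate saturation at the original pH and temperature.

Each curve will be fitted separately to v = Vmax × S/(Km + S), where S is total ammonium. We will calculate paired DMSO-to-solvent-free ratios for Km and Vmax individually, since a shared decline cancels in Vmax/Km. The 95% intervals will be mean ± 3.18 × SD/√4 on the log ratios, then exponentiated.

A species' screening controls will be reused only if both intervals lie within our chosen tolerance of 0.90 to 1.10. Nonsignificance will not suffice. We will report solvent-free means with confidence intervals and list solvent bias separately.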